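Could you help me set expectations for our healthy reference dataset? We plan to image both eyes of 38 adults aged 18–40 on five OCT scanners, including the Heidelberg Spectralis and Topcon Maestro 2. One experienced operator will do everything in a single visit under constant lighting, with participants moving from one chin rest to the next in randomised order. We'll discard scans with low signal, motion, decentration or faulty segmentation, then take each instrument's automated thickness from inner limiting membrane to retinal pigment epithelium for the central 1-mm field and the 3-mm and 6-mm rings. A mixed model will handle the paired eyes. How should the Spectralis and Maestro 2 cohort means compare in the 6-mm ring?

Expect the Spectralis mean to be clearly higher, by roughly 25–35 µm. As rough figures, the 6-mm ring should average about 295–305 µm on the Spectralis and 265–275 µm on the Maestro 2.

The main reason is that the instruments place the outer boundary differently, even when both results are described as thickness to the retinal pigment epithelium. The Spectralis normally measures to Bruch's membrane, on the outer side of that layer, whereas Topcon's default line lies near its inner side, where it meets the photoreceptor outer segments. The Spectralis therefore includes an extra band of tissue in every eye, and you should see an offset in the same direction in the central field and 3-mm ring.

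Could repositioning and scan-to-scan noise produce a gap like this? Repeat measurements of ring thickness in good scans of healthy eyes typically differ by only a few micrometres. With one operator and randomised order, those errors should go in both directions, and averaging over 38 people reduces their contribution to roughly a micrometre or less. That is far too little to explain or hide the expected difference.

The two instruments should still rank participants similarly, with the nasal sector thickest on both. Report the paired difference and its confidence interval from your mixed model, record the software versions and boundary settings, and give each scanner its own reference range.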